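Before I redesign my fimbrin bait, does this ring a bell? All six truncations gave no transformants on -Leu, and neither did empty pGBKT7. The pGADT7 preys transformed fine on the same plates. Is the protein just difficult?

It does ring a bell: these are the wrong plates for the bait. pGBKT7 carries TRP1, so it needs -Trp, whereas pGADT7 carries LEU2, which is why your preys grew. The empty vector failing too is the giveaway, and nothing here counts against fimbrin, so keep your constructs.

1. Retransform all six baits and empty pGBKT7, using about 100 to 500 ng each, and plate on SD/-Trp. Include a no-DNA control and expect colonies in about three days at 30°C.
2. Use SD/-Leu/-Trp once bait and prey are together, whether by cotransformation or mating.
3. To save a round, cotransform each bait with empty pGADT7 at the same time. You can then check those colonies for autoactivation on SD/-Leu/-Trp/-His before testing real preys.

If empty pGBKT7 also fails on -Trp, check the dropout mix and the DNA prep, remembering that this vector needs kanamycin in E. coli while pGADT7 needs ampicillin. Only if the empty vector grows well and particular truncations give few or tiny colonies would I suspect toxicity and consider a lower-expression vector such as pGBT9.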